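Must a substance that leaves one place arrive where we collect it? When bacterial surfactants are extracted into solvent at an unsuitable pH, nearly all can leave the water while far less reaches the solvent. The rest is probably trapped in a layer between them. Any unmeasured portion can hide part of a total.

**Worked case**

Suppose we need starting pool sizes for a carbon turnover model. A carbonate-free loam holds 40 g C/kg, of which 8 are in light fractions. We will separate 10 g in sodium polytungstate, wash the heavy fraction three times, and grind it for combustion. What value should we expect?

Subtraction suggests 32 g/kg, but this plan also has an unmeasured portion, and whatever enters it goes uncounted. The pellet corresponds to the solvent, and the washings to the middle layer. Experience with topsoils supplies the size: three washes remove roughly a tenth of total carbon, though soils vary widely. Expect nearer 28, which would start the model with too little mineral-associated carbon.

Unlike the extraction, this step can simply be omitted. Washing mobilises organic matter from the sodium-laden pellet, so aspirate the liquid and dry the pellet unwashed at about 50 °C. Verify beforehand that the reagent is free of C and N. Grind everything and calculate with the salt included: a 12.5 g pellet at 24.8 g C/kg would give 24.8 × 12.5/10 = 31 g C/kg soil.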